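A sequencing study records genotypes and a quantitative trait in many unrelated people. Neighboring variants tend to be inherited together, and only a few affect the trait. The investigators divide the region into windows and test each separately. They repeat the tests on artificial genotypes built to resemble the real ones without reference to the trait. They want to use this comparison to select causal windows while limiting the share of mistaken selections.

For standardized genotypes, let Y = βC + noise, with C causal. A null variant X then has Cov(X, Y) = β Corr(X, C). Its knockoff competes fairly only if it preserves that correlation. Any shortfall favors X, which plausibly explains why even 50-state hidden Markov knockoffs can exceed the false discovery target under marginal tests, for common variants as well as rare. To preserve correlations directly, regress each variant sequentially on neighbors outside its cluster and their existing knockoffs, adding permuted residuals to the fit. This remains approximate, so verify generator and score together on simulated traits with known causes.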